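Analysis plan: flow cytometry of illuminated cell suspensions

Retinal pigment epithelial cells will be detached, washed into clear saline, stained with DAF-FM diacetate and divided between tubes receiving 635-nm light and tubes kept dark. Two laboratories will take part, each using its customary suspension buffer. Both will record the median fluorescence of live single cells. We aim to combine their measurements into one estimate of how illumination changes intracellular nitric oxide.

Pooling will depend on the laboratories using the same respiratory substrate. Washed cells lose the fuels in their medium, and what replaces them can set the sign of the light response. We provisionally expect a rise of around 15% with pyruvate, no change without substrate, and a fall of about a fifth with succinate. An average across customary buffers could therefore cancel real effects.

1. Both sites will use DPBS with 8 mM sodium pyruvate for the primary comparison.
2. Each will first split one harvest among that buffer, substrate-free DPBS and its customary buffer, with lit and foil-wrapped tubes in each.
3. We will calculate 100 × (lit − dark)/dark from tube medians, separately by buffer and acquisition time. Raw medians will also be reported, because dim controls inflate percentages.
4. Predicted direction and sample size will come from the matching pilot buffer. Different fuels, including glucose, will not be pooled.

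Evidence for this dependence covers only one cell line, wavelength and probe, so the pilot will take precedence over our expectations.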